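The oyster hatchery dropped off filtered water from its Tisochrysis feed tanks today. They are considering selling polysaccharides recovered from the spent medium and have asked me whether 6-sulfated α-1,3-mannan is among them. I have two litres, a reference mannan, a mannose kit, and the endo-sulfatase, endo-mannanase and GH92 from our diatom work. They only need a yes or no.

Ordinarily I would concentrate, desalt and digest, but retained polymers can silence good enzymes, leaving a blank inconclusive. That evidence is thin and comes from diatoms, so I must test it here.

I will fractionate by anion exchange first, stepping NaCl from 0.5 to 5 M, then desalt and digest whichever fractions show mannose after acid hydrolysis. My kit needs an exo-acting sulfatase added, because digestion yields chiefly mannose-6-sulfate. I will tell the hatchery "not detected" only if reference mannan spiked into purified material responds as strongly as in buffer.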